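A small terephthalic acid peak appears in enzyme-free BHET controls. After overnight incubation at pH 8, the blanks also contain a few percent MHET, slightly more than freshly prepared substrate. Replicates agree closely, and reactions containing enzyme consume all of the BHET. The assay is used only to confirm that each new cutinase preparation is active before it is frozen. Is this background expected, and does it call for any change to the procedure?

Yes, this background is expected, and the procedure can stay as it is. BHET hydrolyzes slowly at pH 8, giving MHET and then a little terephthalic acid, and commercial BHET often contains some MHET to begin with. A reproducible few percent cannot be confused with complete consumption by the enzyme.

Keep running the blank alongside each batch, and go ahead and freeze the preparations that pass.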